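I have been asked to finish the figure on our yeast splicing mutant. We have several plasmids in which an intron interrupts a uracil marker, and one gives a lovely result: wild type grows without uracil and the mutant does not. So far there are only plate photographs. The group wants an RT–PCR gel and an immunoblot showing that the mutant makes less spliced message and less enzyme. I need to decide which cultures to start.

My first impulse is to grow up the plasmid with the lovely plates. But cells can live on less enzyme than a blot can see. An intron poor enough to starve the mutant may barely splice in wild type, and two nearly empty lanes would understate the defect. What matters most is that I choose the gel construct separately, by how much product wild type makes.

1. I will assemble a graded set, starting with branchpoint to 3′ splice site distances of 12, 16, 21 and 30 nucleotides. These need calibrating for our intron. I must avoid introducing a closer acceptor, which would be preferred, or shortening to around 6 nucleotides, which also hurts splicing.
2. I will put every version through plates, RT–PCR and blotting in both strains. Adding 5-fluoroorotic acid plates may expose mild defects.
3. For the growth panel, I will keep a weak version that supports only wild type.
4. For the molecular panels, I will take an intermediate version with a wild-type band well above background and a clearly weaker mutant band. Both strains may grow with it, and that is fine.
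5. I will measure spliced message by quantitative RT–PCR, checking my exon-junction primer on plasmids with and without the intron. Using another transcript from the same plasmid as reference, abundance is 2^(Ct reference − Ct spliced), provided amplification is nearly perfect.

The efficient version goes on every gel to prove detection works. An N-terminal tag may also show truncated protein from unspliced RNA, confirming expression. If those controls work and neither strain shows spliced product, I need a stronger reporter before I can compare them.

Should our original plasmid give a clear wild-type signal, it can serve throughout. Otherwise I will show the whole set together, so readers can connect the colonies to the bands.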